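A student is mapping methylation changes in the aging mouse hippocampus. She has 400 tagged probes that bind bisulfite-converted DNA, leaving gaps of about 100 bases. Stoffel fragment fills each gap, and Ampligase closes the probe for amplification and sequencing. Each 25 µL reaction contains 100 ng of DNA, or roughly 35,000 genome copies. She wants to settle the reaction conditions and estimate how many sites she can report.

**Question 1. Should she choose the dNTP concentration from the enzyme's Km?**

No. Correct circles compete with empty and chimeric products, and additional dNTP can reduce the share carrying inserts. The mechanism is unconfirmed. She should begin with 5–50 nM and allow 16 hours at 50 °C, because shorter or much hotter fills tend to capture less.

**Question 2. Will so little nucleotide run out?**

It will not. Demand is at most copies × targets × gap length. Here that is 35,000 × 400 × 100 nucleotides, or about 2.3 fmol, against 125 fmol available at 5 nM.

**Question 3. How should she confirm the conditions, and what can she expect?**

The evidence is thin and laboratories differ, so she should sequence full-panel pilots at 5, 50 and 500 nM crossed with 50 and 53 °C. Library concentration cannot decide, because empty circles contribute to it. From the conditions richest in inserts, she picks the one with the most targets reaching 20 reads. An unbalanced panel may deliver only about 200 sites.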